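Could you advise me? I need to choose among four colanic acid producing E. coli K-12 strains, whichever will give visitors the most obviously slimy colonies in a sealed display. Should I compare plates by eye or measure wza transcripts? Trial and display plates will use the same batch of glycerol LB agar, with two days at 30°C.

Reply: Mucoidy varies with growth conditions, but yours are matched.

Judging by eye does resemble a familiar trap, in which a visible sign needs more than the underlying activity and so understates it. In fly ovaries, for example, a driver can silence genes in cells where its fluorescent reporter never shows. Likewise, a strongly expressing E. coli strain can look barely mucoid, probably because its polymer stays anchored.

That misleads only when appearance stands in for something else. One of your drier strains may well express the most, but your visitors have come to see slime, so it would still be the wrong choice. Streak all four, incubate them as planned, compare them side by side, and display the slimiest.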